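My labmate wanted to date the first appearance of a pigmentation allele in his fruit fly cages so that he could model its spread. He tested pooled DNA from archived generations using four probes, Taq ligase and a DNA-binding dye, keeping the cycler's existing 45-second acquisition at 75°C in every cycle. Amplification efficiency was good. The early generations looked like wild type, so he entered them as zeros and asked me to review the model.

Trusting negatives because efficiency is good is common, but it overlooks background that could make this allele seem to arrive late. Ligase apparently keeps making false products during acquisition, even 5–10°C above predicted probe Tms. Just ten needless seconds can worsen detection and quantification around threefold.

He should use the minimum dependable acquisition time and shorten one probe per strand to a Tm of 65–67°C, with partners at 69–70°C. The effect is not well replicated, so he should remeasure his limits with standards and wild-type replicates. He can then retest early generations, modelling negatives as below the detection limit.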